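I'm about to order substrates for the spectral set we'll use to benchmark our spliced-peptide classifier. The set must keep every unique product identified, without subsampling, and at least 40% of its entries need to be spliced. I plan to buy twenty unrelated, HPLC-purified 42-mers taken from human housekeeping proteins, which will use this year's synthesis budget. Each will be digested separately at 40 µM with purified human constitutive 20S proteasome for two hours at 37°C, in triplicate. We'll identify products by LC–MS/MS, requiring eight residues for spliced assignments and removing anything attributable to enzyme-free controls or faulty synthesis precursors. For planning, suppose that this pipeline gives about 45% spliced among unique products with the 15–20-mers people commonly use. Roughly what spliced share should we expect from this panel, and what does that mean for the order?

The 45% is a ratio of distinct sequences detected, and I wouldn't expect it to survive more than doubling the substrate length. An 18-mer contains 60 ordinary fragments of eight to fifteen residues, whereas a 42-mer contains 252. Hydrolysis products are generally abundant enough to identify, so their count should climb substantially, and you have to keep every one.

Possible spliced sequences multiply faster still, which makes long substrates look attractive. But each splice needs a fragment's amino terminus to reach the acyl-enzyme intermediate before water does. A longer substrate spreads those uncommon events over many more pairings, leaving more of them below detection in a more crowded run. In a short substrate, a single cut also readily supplies small partners that join into something easy to sequence. A 42-mer more often needs additional cuts. At 40 µM you have more residues in the tube, but no more starting molecules to supply any particular pair.

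The eight-residue minimum could favour longer substrates somewhat, since more of their splices will clear it, but I doubt that compensates. Synthesis errors accumulate with length even after HPLC purification. Your filters should stop most from inflating the share, though they may remove real splices too. Separate digests rule out splicing between different substrates, and triplicates will recover some faint products without changing the underlying chemistry. Using twenty sequences averages out their individual quirks, but leaves any length effect intact.

For a rough figure, take 45 spliced and 55 ordinary products from a short substrate. If the ordinary count triples while the spliced count rises by half or doubles, the share becomes 29 to 35%. Those multipliers are my assumptions, so I would plan on about 30%, with perhaps ten points of uncertainty either way. Reaching 40% would require the spliced count to rise about two and a half times. That is possible, but I think a miss is more likely.

I wouldn't spend the year's budget on the 42-mers. Order 15–20-mers from the same proteins, where your planning figure applies, and use the lower price to buy more sequences. Since 45% leaves only a small margin, put the first handful through the full pipeline before releasing the rest of the order.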